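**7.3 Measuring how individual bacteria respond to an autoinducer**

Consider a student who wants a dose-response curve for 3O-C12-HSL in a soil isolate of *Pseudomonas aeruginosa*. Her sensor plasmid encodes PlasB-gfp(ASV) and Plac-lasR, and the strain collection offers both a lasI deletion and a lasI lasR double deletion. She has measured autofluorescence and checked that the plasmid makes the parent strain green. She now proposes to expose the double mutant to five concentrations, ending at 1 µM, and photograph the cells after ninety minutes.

Her most consequential choice is the host. A lac promoter can be too weak in *P. aeruginosa* to provide detectable LasR activity, even without LacI. The double mutant could therefore stay dark at every concentration. The green parent offers no reassurance, since it has its own lasR. A sound procedure has five stages.

First, establish the source of the receptor. Incubate both reporter-carrying mutants for about six hours with either solvent or 1 µM signal. If only the single mutant responds, regard LasR as chromosomally supplied and work in that strain. An experiment that requires the double deletion then needs lasR under a promoter validated in that host, followed by the same test.

Second, measure the reporter's lifetime. Wash induced cells into nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, can be around six hours despite the degradation tag. With constant production and growth rate µ, fluorescence moves halfway to steady state in ln(2)/(k + µ). Cells can thus take hours to brighten and longer to go dark after washout.

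Third, choose the endpoint. Follow uninduced exponential cells for six hours or more at both weak and strong doses. Weakly stimulated cells become visible later, so a ninety-minute photograph would understate sensitivity.

Fourth, locate the useful range. Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Test solvent and logarithmically spaced doses from about 1 nM to at least 10 µM. Confirm that the curve flattens, then place closely spaced doses around its midpoint.

Fifth, record intensity, fraction ON and growth at every dose. The fraction levels off before intensity does, and slower growth raises brightness by reducing dilution.

The evidence on receptor supply and timing is narrow, and lac promoters work well in some *Pseudomonas* constructs. Check each new pairing of host and plasmid.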